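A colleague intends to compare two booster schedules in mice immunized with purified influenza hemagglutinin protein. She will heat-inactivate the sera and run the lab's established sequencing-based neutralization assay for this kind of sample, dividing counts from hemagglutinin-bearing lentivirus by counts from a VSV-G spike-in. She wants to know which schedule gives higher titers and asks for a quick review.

Keep the VSV-G standard, because these sera come from protein-vaccinated mice. The reason to prefer another envelope, RdPro, arises with sera from influenza-infected ferrets, which reportedly inhibit VSV-G lentivirus and would thereby make normalized titers too low. Mouse sera like hers are reported to inhibit neither envelope, and VSV-G is easier to produce. The ordinary control plate is sufficient: two or three prepared sera, titrated in duplicate from the top working concentration, should leave the standard near its no-serum level. I recommend proceeding with the plan as written.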